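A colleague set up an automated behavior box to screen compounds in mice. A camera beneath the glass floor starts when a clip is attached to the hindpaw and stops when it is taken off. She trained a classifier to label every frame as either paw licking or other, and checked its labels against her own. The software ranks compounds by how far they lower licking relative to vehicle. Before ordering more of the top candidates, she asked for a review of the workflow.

Licking during a sustained pinch can fall both when pain eases and when it intensifies, because strongly responding mice shake the paw, apparently at the expense of licking. This classifier files shaking under "other," together with rest. Even with perfect labels, it could rank a sensitizing compound first.

She should add a shaking class, validate it against hand-marked episodes, and extract seconds and bouts of both behaviors from the existing footage. She should also reprogram the camera to capture a baseline after dosing and about five minutes after unclipping, checking that vehicle mice settle within that window. The leading candidates need retesting, since their recovery was never filmed.

Selection should then rest jointly on shaking with the clip on, licking with it on, and licking afterward. Extra shaking followed by lingering licking signals sensitization. A candidate earns a reorder when responding declines without replacement by shaking or escape attempts, and locomotion is preserved.

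The trade-off has little direct evidence behind it, so she should examine it in per-mouse plots of shaking against licking and in the classifier's timelines.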